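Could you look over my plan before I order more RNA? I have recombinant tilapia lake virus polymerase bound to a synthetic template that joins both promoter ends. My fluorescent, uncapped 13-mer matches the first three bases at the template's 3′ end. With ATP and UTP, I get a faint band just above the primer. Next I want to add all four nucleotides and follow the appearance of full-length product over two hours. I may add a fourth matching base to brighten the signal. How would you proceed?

In this assay, the protein decides which template bases a primer can reach. Your enzyme holds base 1 at −1, base 2 at the +1 site for the incoming nucleotide, and base 3 in a separate pocket. Your third match is therefore already aimed at an unavailable base, and a fourth is unlikely to help.

Your faint band may well vanish in the time course. CTP pairs with base 2 and probably outcompetes a poorly seated primer. That explanation is inferred from structures and qualitative gels on very few primers, so check the behaviour with yours.

First, order the same primer without its last base. This 12-mer has two matches and ends opposite +1. That change matters more than anything else here.

Second, run both primers with ATP and UTP, with those two plus CTP, and with all four. Keep the primer whose product lengthens. Loss of product when CTP arrives calls for the shorter overlap, however convincing the first lane looked.

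Third, include a reaction without primer and another with a dinucleotide complementary to bases 1 and 2. Both need a labelled NTP, since your fluorophore will be absent. Expect the unprimed lane to be empty, because this enzyme can bind CTP without making detectable RNA, perhaps for lack of a priming loop. The dinucleotide tells you whether the protein is active.

Fourth, confirm the register in a lane stalled by a missing NTP. Add the primer length to the last template position copied, then subtract the overlap. For the new primer, a stall after position n gives n + 10 nucleotides. Bands roughly two longer may reflect misincorporation.

Then run your time course. Your joined template may give two long products about ten nucleotides apart, possibly because some enzymes stop before the bound 5′ hook and others read through it. Quantify them separately.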